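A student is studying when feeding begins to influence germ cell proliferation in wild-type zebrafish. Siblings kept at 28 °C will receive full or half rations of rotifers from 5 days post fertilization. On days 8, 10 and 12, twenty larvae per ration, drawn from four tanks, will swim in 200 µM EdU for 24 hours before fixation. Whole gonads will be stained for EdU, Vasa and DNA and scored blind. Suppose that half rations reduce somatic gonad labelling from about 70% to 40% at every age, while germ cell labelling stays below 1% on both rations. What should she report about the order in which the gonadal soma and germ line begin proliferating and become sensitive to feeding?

It helps to separate what is seen from what is inferred. EdU appears in a nucleus only if the cell copies its DNA and also takes up and phosphorylates the analogue. An unlabelled cell may therefore be resting, or it may be dividing without using much EdU.

The somatic result is the easier one. Labelling of 70% shows that the compound reaches the gonad and that the detection chemistry works. Blind scoring guards against bias, and a fall to 40% at every age is convincing provided the tanks agree. However, both proliferation and the ration effect are already present in the first sample, so she has not seen either begin.

Now consider the germ cells. A 24-hour exposure is unlikely to miss S phase in an actively cycling population, and twenty larvae should supply hundreds of cells per group. Yet these are ages when zebrafish germ cells are generally expected to be increasing in number, so almost no labelling even on full rations is suspicious. Their labelled neighbours cannot vouch for them, because cell types differ in nucleoside uptake and in their reliance on thymidine salvage. Prolonged EdU exposure could also stall a sensitive lineage. Nor can a value already near zero reveal a reduction caused by less food.

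Her existing specimens offer an independent check. If fewer than 1% of germ cells really replicate each day, their number should rise by only a few percent between the first and last samples. A substantial increase would show that EdU is missing divisions.

She should report that the soma is proliferating and sensitive to feeding by days 8 to 9, but that the order of the two lineages is unresolved. There is a substantial, though unproven, risk that EdU misses dividing germ cells, a point on which laboratories' results are mixed. Before describing them as resting or insensitive to food, she should count Vasa-positive cells per gonad in her existing specimens, comparing ages and rations.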